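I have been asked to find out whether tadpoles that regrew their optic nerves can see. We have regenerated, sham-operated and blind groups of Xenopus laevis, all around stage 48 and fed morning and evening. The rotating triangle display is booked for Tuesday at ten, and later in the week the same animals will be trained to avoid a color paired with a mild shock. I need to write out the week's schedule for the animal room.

A tadpole has a direction only while it swims, and a full tadpole often stays still. What I will measure is:

Fraction following = fraction scorable × fraction of scorable animals following.

If only half were to swim, and eight in ten of those followed, I would record 40% and might conclude that regeneration had failed. Blind animals can score about that much by circling at random. Leaving out the still ones would waste half my surgeries, so I need them moving, and that means a day without food.

On Monday at ten, all three groups will finish their last meal and go into clean medium, since they would keep filtering whatever was suspended in the old water. I will cancel the Monday evening and Tuesday morning feeds and label the tanks.

On Tuesday I will put three to five animals in each 15 cm dish, without food, above triangles circling near the rim at about 18 degrees per second. After 15 minutes I will score each as clockwise, counterclockwise or other, meaning still, crossing the center or colliding. Then I will reverse the rotation, score again after 15 minutes, and average the two following fractions. The shams should sit well above the blind group. If they don't, I will count motionless animals and look for leftover food before doubting the display.

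Meals resume as soon as scoring ends. Two days of normal feeding seems a sensible recovery, though that interval is untested. For Thursday's training the rule flips: I will feed directly beforehand and keep food in every arena, because hungry tadpoles fail to learn.

Both feeding rules rest on practical experience, and the best fast length is unknown. Ours may get hungry sooner than animals kept at 16°C, so I will first try 24 hours on spare siblings and confirm that most swim and stay healthy.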